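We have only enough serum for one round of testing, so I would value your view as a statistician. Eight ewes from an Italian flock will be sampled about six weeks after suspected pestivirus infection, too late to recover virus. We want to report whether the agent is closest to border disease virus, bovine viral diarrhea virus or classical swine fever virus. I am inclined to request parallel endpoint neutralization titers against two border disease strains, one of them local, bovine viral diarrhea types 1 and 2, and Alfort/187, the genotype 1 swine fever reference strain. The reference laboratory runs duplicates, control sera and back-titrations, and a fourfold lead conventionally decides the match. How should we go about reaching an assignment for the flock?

Six weeks should be long enough for useful neutralizing titers, so the timing does not trouble me. Assay noise matters more, since fourfold is only two doubling dilutions, but duplicates, back-titrations and agreement across eight ewes make a chance lead unlikely. Older infections could blur individual profiles, though comparing titers within each animal should expose an odd one out.

What I keep returning to is whether each strain can stand for its species. Neutralization depends mainly on the E2 glycoprotein, which varies enough within a species to shift titers fourfold or more. Border disease gets two chances to match, including a local strain, and bovine viral diarrhea gets two. Swine fever gets one old genotype 1 strain, although recent European viruses have mostly been genotype 2.

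For most sheep that imbalance would be harmless, because border disease would win comfortably. However, Italian small ruminants can carry Tunisian-like viruses and a distinct ovine pestivirus, both close relatives of swine fever virus. Antibodies to such an agent need not recognize Alfort/187 especially well. If a serum gave 320 against local border disease, 320 against Alfort and 2,560 against a genotype 2 strain, the proposed panel would show a tie and miss an eightfold lead. Replication cannot reveal that, and no serum would remain to check. I cannot say this flock has such an agent, but I am fairly sure the risk justifies another titration.

I would therefore add a genotype 2 swine fever strain, such as Diepholz, to the same parallel run, raising the starting dilution slightly if volume requires it. For each ewe, compare the highest titer within each species, and assign the flock when most seropositive animals show the same fourfold lead without a clear contrary pattern. Otherwise, call it unresolved. Report the result as closest antigenic relationship, because a swine fever lead, while needing prompt referral to the veterinary authorities, could reflect an ovine relative.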